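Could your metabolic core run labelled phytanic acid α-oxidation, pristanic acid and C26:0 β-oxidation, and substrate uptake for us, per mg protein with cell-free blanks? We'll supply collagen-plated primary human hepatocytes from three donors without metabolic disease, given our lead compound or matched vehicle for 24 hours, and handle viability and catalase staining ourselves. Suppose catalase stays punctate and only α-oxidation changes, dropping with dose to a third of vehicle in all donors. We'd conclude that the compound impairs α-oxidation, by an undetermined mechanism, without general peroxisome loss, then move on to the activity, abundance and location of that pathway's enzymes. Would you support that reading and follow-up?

If I had α-oxidation at a third of vehicle in all three donors, my first alternative would be sick or fewer cells. Your viability measurements and the protein normalisation address that, and general toxicity would hardly spare two other fatty acid oxidation rates. Reduced entry of phytanic acid would look similar, but uptake is measured and, in this scenario, unchanged. Cell-free blanks account for spontaneous substrate breakdown, while a dose response against each donor's own vehicle makes donor variation or decline in culture an unlikely cause.

Could the block lie downstream? Phytanic acid is shortened to pristanic acid, which then undergoes β-oxidation, so normal pristanic acid oxidation argues against that. The compound might instead interfere with activation to phytanoyl-CoA, deprive the hydroxylase of iron or 2-oxoglutarate, or inhibit the lyase. Each of those is a way of impairing α-oxidation in the cell, and you have left the mechanism open.

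I also have to ask whether the unchanged readouts could conceal damaged peroxisomes. Punctate catalase alone could, since protein imported before dosing may persist through 24 hours. However, preserved C26:0 and pristanic acid oxidation supplies independent evidence that the organelles are working, and a general loss severe enough to remove two thirds of one pathway should leave some mark on those rates. A selective import defect remains possible, because phytanoyl-CoA hydroxylase enters by the PTS2 route whereas catalase uses PTS1. That would still fit your wording, and examining enzyme location is the way to find it.

Had nothing changed at all, I would have wondered whether the hepatocytes cleared the compound too quickly, but a graded response shows that exposure was sufficient. The explanations left standing are chiefly inhibition, cofactor shortage, enzyme loss and mislocalisation, which your next experiments would begin to separate.

Yes, I would support that reading on those results. The panel can run as you have specified it, followed by the work on enzyme activity, abundance and location.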